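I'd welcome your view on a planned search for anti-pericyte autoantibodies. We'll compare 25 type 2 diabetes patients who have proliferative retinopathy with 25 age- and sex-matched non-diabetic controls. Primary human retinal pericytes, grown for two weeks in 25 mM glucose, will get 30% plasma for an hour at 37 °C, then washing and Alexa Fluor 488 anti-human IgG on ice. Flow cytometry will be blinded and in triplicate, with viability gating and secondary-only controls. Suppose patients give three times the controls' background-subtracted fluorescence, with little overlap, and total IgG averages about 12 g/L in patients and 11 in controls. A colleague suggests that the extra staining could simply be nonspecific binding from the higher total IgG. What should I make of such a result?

The figure to look at is the ratio of total IgG, 12 to 11 g/L, which is a difference of about 9%. At 30% plasma, the cells see roughly 3.6 versus 3.3 mg/mL. That is enough to give some nonspecific staining, and a secondary-only control won't remove it, so your colleague's question is reasonable. However, such binding rises roughly in proportion to concentration, or less as sites saturate. It could give about 1.1 times the control signal, far short of three times. Individual IgG levels will also overlap heavily between groups with such similar means, whereas your staining barely overlaps.

I would take the result as good evidence that these patients carry more IgG that binds the surface of high-glucose-cultured retinal pericytes, consistent with anti-pericyte autoantibodies. Blinding and viability gating support that reading. Report total IgG alongside the fluorescence, treating each donor's triplicate mean as one observation. Dividing by total IgG would still leave a difference of about 2.75-fold, so there is no need to repeat the assay at matched concentrations.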